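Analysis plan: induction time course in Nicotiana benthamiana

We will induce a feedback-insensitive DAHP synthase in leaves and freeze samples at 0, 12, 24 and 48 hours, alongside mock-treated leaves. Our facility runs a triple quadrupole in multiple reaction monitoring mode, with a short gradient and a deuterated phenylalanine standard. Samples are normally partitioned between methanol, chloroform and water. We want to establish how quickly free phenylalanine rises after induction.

Induction can build up arogenate, about half of which becomes phenylalanine (Phe) during partitioning with water. The error would grow with induction and resemble a real response. Deuterated Phe tracks only losses, so it cannot reveal this. We will therefore keep the extracts alkaline.

1. We will extract 30–40 mg of frozen powder on ice for one hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline and 10 µM ¹⁵N-arogenate, then centrifuge at 20,000 × g for 5 minutes at 4 °C.
2. Each 175 µL of supernatant will receive 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at **pH 10**. This is the decisive change.
3. After vortexing for 5 minutes and centrifuging again, we will freeze-dry up to 250 µL of upper phase and dissolve it in 100 µL of 80% methanol with 1 mM NaOH.
4. We will use zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid. Arogenate also forms Phe ions inside the spectrometer, so selecting a transition cannot distinguish them. The gradient must resolve two peaks from the negative precursor at m/z 164. The one matching the standard is Phe, and the later one measures arogenate.
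5. We will calculate f as moles of ¹⁵N-Phe at Phe's retention time divided by moles of ¹⁵N-arogenate added, allowing for aliquots, recovery and natural isotopes. It should be 0.05 or less.
6. We will correct arogenate by its label's recovery, since it recovers at most about half as well as norvaline. At each time point, we will subtract f × the original arogenate pool from measured Phe.

Inflation can reach about sixfold, but that estimate rests on limited Arabidopsis evidence. We will extract the 48-hour samples with both water and buffer to learn its size here.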